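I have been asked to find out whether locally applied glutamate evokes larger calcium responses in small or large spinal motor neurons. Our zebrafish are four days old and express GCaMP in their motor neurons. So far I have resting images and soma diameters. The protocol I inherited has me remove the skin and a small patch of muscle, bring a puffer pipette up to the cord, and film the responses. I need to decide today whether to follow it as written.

Would removing muscle cost me anything? It could if I were labeling these cells by soaking the flank in AM dye. Uptake then probably depends on motor axons, and an exposed cord might let interneurons load, so I would take off only the skin and soak for an hour. But my cells make their own GCaMP, and their labeling does not depend on any route through muscle. My pipette also needs access. I will open the usual small window, avoid damaging the cord, and compare background-corrected responses across soma sizes.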